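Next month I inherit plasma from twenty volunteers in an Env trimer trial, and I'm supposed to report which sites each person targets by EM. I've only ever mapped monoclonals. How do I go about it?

Use negative-stain polyclonal epitope mapping (EMPEM), piloting it on two strong responders.

- Confirm inactivation requirements and measure Env titers. Purify IgG from about 1 mL of plasma on protein G, digest with papain, and remove Fc and intact IgG.
- Incubate 1 mg of Fab overnight with 15 µg of vaccine-matched trimer, run SEC and stain immediately. Use more Fab for weak responders.
- The matched trimer can miss responses, notably on gp41, perhaps because strain-specific antibodies dominate. Repeat separately with a stable, same-clade, nonvaccine trimer that the plasma binds in ELISA, and combine each person's sites.
- Collect at least 100,000 particles per complex. Unlike monoclonal complexes, these are mixtures, so classify without symmetry, then focus on each site and compare with known structures.
- Include prevaccination plasma and a monoclonal control.

Expect base antibodies to dominate with soluble trimers, and keep the small classes, since some Fabs split trimers. Report missing sites as "not detected with these probes," checking important ones by competition ELISA.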